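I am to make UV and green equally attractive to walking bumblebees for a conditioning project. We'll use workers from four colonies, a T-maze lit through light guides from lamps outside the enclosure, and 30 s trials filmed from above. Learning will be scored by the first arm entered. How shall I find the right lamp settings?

Most people would ask about heat from the lamp housings, but those sit outside the enclosure.

What concerns me is that the easiest number to take from the film, time per arm, lumps arriving together with lingering. A strong bias in one component can vanish in such a lump. Geneticists lose the signal of a DNA-binding protein specific to one cell type when they pool regions from the whole tissue. My components could even oppose each other: if one colour keeps bees longer, I would dim it until fewer picked it, then credit the skew to training.

In honey bees, time-matched UV gets only about one first entry in three, probably for that reason. For bumblebees I can only suspect it, so I'll show each light alone and count departures after entry. Unequal leaving fractions would be my warning.

Either way, I'll calibrate on first entry in 30 s trials, fitting it against log intensity ratio and checking the 50% point with new workers. I'll inspect occupancy second by second as well. If entries and time won't balance together, I'll change the pair or judge learning against controls with equal light exposure.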